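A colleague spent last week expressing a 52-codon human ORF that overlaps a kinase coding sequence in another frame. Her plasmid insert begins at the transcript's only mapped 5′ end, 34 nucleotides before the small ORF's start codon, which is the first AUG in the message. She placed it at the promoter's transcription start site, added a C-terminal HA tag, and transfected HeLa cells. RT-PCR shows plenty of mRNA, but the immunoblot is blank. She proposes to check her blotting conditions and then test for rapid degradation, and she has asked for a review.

A hasty review would blame missing upstream sequence and send her off to reclone for nothing. That concern applies when an internal ORF is lifted out with only its Kozak context. Ribosomes can then scan past its start, and restoring the native leader can help enough to outweigh the upstream AUGs it adds. On limited evidence, that benefit can be clear with plasmids, smaller with transfected mRNA, and reversed in extracts.

Her insert, however, begins where the natural transcript begins. Those 34 nucleotides are the entire leader, so there is nothing to restore. She should proceed as proposed.

1. Verify the plasmid sequence, including the tag's frame. Repeat the RT-PCR on DNase-treated RNA with a control lacking reverse transcriptase, because plasmid carryover can mimic abundant mRNA.

2. Translate the tagged ORF in an extract to obtain a size marker and a positive control for the antibody. Success there does not establish translation in cells.

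3. Run that product on a Tris-tricine gel and transfer it briefly to a 0.2 µm membrane. Put a second membrane behind the first to catch protein that passes through. Adjust the conditions until the control is easy to see.

4. Transfect fresh cells and treat them for about four hours with a proteasome inhibitor or its solvent. Include empty vector, and probe a known short-lived protein to confirm that the inhibitor worked.

5. Lyse the cells directly in SDS sample buffer so that insoluble protein is retained, and measure mRNA in parallel wells.

6. If a band appears, confirm that mutating the ORF's own start codon removes it.

A band that emerges with inhibitor at similar mRNA levels would support rapid turnover. Another blank would leave the question open, since poor translation and other degradation routes would both remain possible. Her existing construct is suitable for this work.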